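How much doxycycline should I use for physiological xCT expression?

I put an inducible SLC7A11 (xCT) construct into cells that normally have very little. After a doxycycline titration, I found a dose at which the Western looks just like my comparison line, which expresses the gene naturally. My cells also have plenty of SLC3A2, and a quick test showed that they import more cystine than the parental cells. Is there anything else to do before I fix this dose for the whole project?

Yes, measure uptake alongside the comparison line and let that set the dose. At equal band strength, your cells will probably import less cystine than it does.

The likely explanation is that SLC7A11 needs SLC3A2 to get to the surface, and other amino acid transporters are already using that partner. A Western counts your protein wherever it sits. Plenty of SLC3A2 does not mean plenty is available, and beating the parental cells shows only that some of the new protein works. Modest expression is no guarantee either.

1. Set up several doses, including some that give clearly heavier bands than the comparison line. Plate parental and comparison cells for the same run.
2. Keep the cultures unstressed. Peroxide pushes uptake up, and loss of intracellular glutamate pulls it down.
3. In 12-well plates, add medium with 5 µM cystine and 0.04 µCi of [14C]cystine per well. Stop while accumulation is still linear, then wash, lyse and count. Include erastin or knockout wells to confirm specificity.
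4. Work out fold uptake = (background-corrected counts per cell in the sample) / (background-corrected counts per cell in the parent).
5. **Use the dose that reproduces the comparison line's uptake, even if the band looks excessive.** Naturally moderate lines fall around two- to fivefold and high ones around tenfold, but your own reference sets the target.
6. To see your shortfall, divide uptake per unit of total protein by normalised band intensity and compare the two lines.
7. Confirm that they respond similarly to peroxide. At 1 mM, moderate uptake can be protective and high uptake harmful. Glucose withdrawal distinguishes them poorly because both become sensitive.

The mismatch is known from only a few lines with C-terminal tags, and the competition mechanism is unproven, so don't borrow a correction factor. If you need the cause, measure surface SLC7A11 and see whether extra SLC3A2 closes the gap.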